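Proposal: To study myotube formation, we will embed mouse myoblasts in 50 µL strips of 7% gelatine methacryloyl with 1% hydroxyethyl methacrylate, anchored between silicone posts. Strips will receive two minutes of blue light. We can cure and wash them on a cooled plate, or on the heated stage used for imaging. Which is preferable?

Review: Both options enclose cells with a diffusible, cytotoxic building block and allow it little time to react. A strip may then be solid yet full of free monomer, which warm cells probably take up faster.

If your methacrylate behaves that way, the heated stage would thin the population, and sparse myotubes would suggest a fusion defect. This is an extrapolation from dimethylacrylamide, whose toxicity to fibroblasts drops sharply in the cold, and for which speed and warm washes are inadequate.

I favour the plate, subject to a pilot. Verify that the myoblasts tolerate 4 °C and that cold-cured blanks withstand an hour at 37 °C. Cure at 4 °C, wash there in two 3 mL changes of ten minutes each, and warm only after adding fresh medium. Any protection should show against warm-processed strips over days 0, 1 and 7. Use a fixed chilling interval and measure both groups' stiffness, because cooling first may well stiffen a 7% gel.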